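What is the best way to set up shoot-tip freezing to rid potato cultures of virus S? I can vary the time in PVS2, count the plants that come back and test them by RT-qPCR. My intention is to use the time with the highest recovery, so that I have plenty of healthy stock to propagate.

Expect that choice to give you infected stock, because virus S persists after ordinary or shortened exposures. First give shoots four weeks on 100 mg/L ribavirin, then freeze tips after 60 minutes in PVS2. Most regenerants will be clean. Heat pretreatment is the second choice.

If freezing must work alone, compare your usual time with 135 minutes, using many tips. The longer exposure loses at least 95% and, on scant evidence, gives roughly one clean plant per 60 tips. Pretreat if you can, and select plants by RT-qPCR with a greenhouse retest.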